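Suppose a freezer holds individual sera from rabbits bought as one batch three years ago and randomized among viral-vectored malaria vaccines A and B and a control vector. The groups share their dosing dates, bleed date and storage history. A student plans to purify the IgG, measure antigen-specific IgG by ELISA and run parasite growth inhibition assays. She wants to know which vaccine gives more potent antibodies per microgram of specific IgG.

A rabbit's antibody potency can depend on its cohort as well as its vaccine. With a viral-vectored malaria vaccine, cohorts on the same regimen can differ two- to threefold, and re-analyzing the older sera leaves the gap in place. The evidence is slight and the cause unknown.

Let EC50 be the specific IgG concentration that halves growth. A simple model for one rabbit is:

log EC50 = vaccine term + cohort term + individual variation.

Averaging within each group and subtracting gives:

difference in mean log EC50 = vaccine difference + cohort difference + sampling error.

When a new group is compared with sera from an earlier study, the cohort difference is unknown and inseparable from the vaccine difference. That situation requires a freshly immunized comparator. Here, however, A and B come from one randomized batch, dosed and bled together. They share the cohort term, so it cancels, whatever causes it. The ordinary analysis follows.

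1. Purify each rabbit's IgG, including the controls, and measure total IgG.
2. Measure specific IgG by ELISA against one tag-free antigen, converting to mass with affinity-purified specific IgG.
3. Titrate all the purified samples together in the growth assay, balancing groups across plates.
4. Multiply each tested concentration by that rabbit's specific-to-total IgG ratio.
5. Interpolate one EC50 per vaccinated rabbit. Report a lower bound for any that never reaches 50% inhibition, and don't treat that bound as an exact value.
6. Calculate d, the mean log10 EC50 for B minus that for A, with its confidence interval. The EC50 ratio is 10^d, and the interval's limits convert in the same way. A ratio below one favors B, while an interval spanning one doesn't establish equivalence.
7. Compare specific IgG levels too, because equally potent antibodies may be present in very different amounts.

She should go ahead with the stored sera, without immunizing any more rabbits.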